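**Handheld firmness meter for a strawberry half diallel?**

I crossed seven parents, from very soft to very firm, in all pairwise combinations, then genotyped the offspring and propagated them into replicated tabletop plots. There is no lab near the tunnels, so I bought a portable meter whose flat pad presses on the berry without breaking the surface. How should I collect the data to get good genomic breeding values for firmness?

**Best answer:** Most people would average the meter readings and fit a genomic model, but an objective number can still be a weak genetic phenotype. Your meter compresses intact fruit, so it may roll skin, flesh, berry size and water status into one value. A locus that strengthens skin while softening flesh could barely register.

Trained people rating the tissues separately can pick up much more. Get everyone to agree on nine grades for skin, tested with a thumb rub, and nine for flesh, tested with a gentle squeeze. On picking day, meter three ripe berries per plot and then grade them, noting the date and grader.

For each trait, fit genotype as fixed, with date and grader as random. Compare heritabilities, then see how well genomic predictions correlate with withheld genotype means across roughly 100 random 80:20 splits. Base selection on the two grades unless the meter is at least their equal in both comparisons.

Do run that check, because the evidence covers few conditions and your device may perform better.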